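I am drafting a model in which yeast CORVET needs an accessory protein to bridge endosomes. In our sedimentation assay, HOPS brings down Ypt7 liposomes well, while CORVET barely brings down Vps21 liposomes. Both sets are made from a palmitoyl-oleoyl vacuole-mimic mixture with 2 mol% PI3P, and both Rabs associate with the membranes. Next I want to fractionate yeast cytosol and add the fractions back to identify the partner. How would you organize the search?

First find out whether any protein is missing. HOPS tolerates varied lipids, so its success cannot validate these membranes for CORVET, which needs about fivefold more PI3P and a full dilinoleoyl background.

Change both features together. Use 10 mol% long-chain PI3P, making room by lowering dilinoleoyl PC to 37.6%. Complete the mixture with dilinoleoyl PE (18%), dilinoleoyl PS (4.4%), dilinoleoyl PA (2%), soy PI (18%), ergosterol (8%), diacylglycerol (1%) and fluorescent PE (1%). Expect poor tethering if you merely enrich your palmitoyl-oleoyl mixture or strip the recipe down to PC, PE and PI3P.

Load 100 nm liposomes with Vps21-GTP, then give 0.17 mM lipid 10 minutes with 100 nM CORVET at 27 °C. After 5 minutes at 2,500 × g, calculate the fraction of fluorescence lost from the supernatant, alongside controls lacking CORVET or Rab.

If Rab-dependent tethering appears, your original result gives no reason to fractionate cytosol. If it stays weak, titrate PI3P through and beyond 10%, since the requirement is only coarsely mapped, and then examine the protein preparation.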